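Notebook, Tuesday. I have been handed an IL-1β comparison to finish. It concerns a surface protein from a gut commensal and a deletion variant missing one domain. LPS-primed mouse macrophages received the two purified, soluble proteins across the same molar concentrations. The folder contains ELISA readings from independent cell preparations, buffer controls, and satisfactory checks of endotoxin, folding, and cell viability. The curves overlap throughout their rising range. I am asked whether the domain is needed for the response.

Equal numbers of bacteria added to macrophages need not become equal numbers inside them, so a tie involving a deletion makes me pause. With whole organisms, a mutant can be phagocytosed more heavily, particularly once opsonized, and that surplus can cover for weaker IL-1β induction. For such data I would want uptake measured with and without serum, plus a verified block or matched intracellular loads before crediting uptake with anything.

These wells, though, received purified proteins. There is no bacterium whose ingestion could change the load, and the dose I care about is the molar concentration that was pipetted. Antibiotic protection and colony counts would have nothing to measure.

I will therefore do the ordinary analysis. I will fit both concentration-response curves for each cell preparation, including the buffer baseline, and estimate the paired differences with confidence intervals. The quality checks are already satisfactory, and overlap along the rising range argues against saturation. If the intervals are narrow, I will write that removing the domain has no detectable effect on this protein's induction of IL-1β under these conditions.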